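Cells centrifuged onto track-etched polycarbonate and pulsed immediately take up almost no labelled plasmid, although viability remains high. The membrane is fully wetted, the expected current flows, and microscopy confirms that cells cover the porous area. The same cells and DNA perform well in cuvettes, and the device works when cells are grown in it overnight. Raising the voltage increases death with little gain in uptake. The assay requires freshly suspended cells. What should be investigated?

Investigate the seal between cell and membrane first. Overnight cells adhere tightly over the pores, whereas freshly spun cells can cover them while leaving a gap through which current escapes. Extra voltage then tends to kill the few well-coupled cells.

1. The surface may resist rapid adhesion. Track-etched polycarbonate usually carries PVP, a wetting agent that discourages attachment, but even bare or fibronectin-coated membrane can fail when pulsing follows within minutes. Have a batch coated with about 12 nm of alumina by atomic layer deposition at 90 °C. This can greatly improve delivery, probably because cells adhere and seal sooner, though the benefit may vary by cell line. Meanwhile, coat with 0.01% poly-L-lysine for 30 minutes and rinse well, or try PVP-free membrane with plasma treatment. Polylysine can trap DNA, so dilute it if label accumulates in the filter.

2. Contact may be too brief or easily disturbed. Spin a single layer in serum-free buffer at 150 to 300 g for five minutes in a swinging bucket, brake gently, and avoid changing liquid afterwards.

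3. Harvesting may have stripped adhesion proteins. If you use trypsin, try EDTA or brief Accutase, then restore calcium and magnesium.

At your original voltage, compare your current membrane with alumina and any other coating, pulsed immediately or after 30 minutes, with an overnight positive control. Rescue by coating implicates the surface, while rescue by waiting implicates attachment time. Run parallel devices with propidium iodide underneath, since dye entry without plasmid points to DNA transport.

If neither helps, try alumina nanostraws or gentle suction during pulsing. Cuvettes remain a sound fallback if the assay permits.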